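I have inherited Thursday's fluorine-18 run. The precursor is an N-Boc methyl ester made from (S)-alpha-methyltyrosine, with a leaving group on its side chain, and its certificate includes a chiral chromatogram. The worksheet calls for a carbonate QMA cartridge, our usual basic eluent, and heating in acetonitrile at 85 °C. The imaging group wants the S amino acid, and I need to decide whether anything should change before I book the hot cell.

The alpha carbon carries a methyl group, so it has no proton to lose. With a hydrogen there, I would expect a heated N-Boc methyl ester to come out nearly racemic. Tosylate elution would barely help, bicarbonate conditioning would make that eluate more basic than a water rinse would, and I would want an N-trityl tert-butyl ester instead. This stereocenter cannot enolize, however, so the product should keep the precursor's configuration. I will book the hot cell, follow the worksheet as written, and do our normal quality control.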